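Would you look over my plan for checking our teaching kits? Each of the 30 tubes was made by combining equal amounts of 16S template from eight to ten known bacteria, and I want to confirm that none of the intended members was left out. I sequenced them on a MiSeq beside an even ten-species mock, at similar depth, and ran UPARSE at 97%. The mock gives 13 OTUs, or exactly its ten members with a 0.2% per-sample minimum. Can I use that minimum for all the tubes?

Yes, go ahead. Tuning a cutoff on an even mock causes trouble when the other samples contain real, rare members, as soil and faeces do. Your tubes are simple, equal mixtures resembling the mock, so every intended member should sit near a tenth of the reads, far above 0.2% even with moderate amplification bias.

Apply the minimum to each tube, match the surviving OTUs to your reference sequences, and compare them with that tube's recipe. Recheck any tube missing an expected member, and record the cutoff with your results.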